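Stir catalase into diluted honey, and bacteria in it may start growing sooner. The enzyme destroys peroxide, so you credit peroxide with the difference. But catalase can also blunt methylglyoxal, a second antibacterial compound, possibly by binding it.

Now take mirin, which inhibits a nuclease that chews up reversed DNA replication forks. See more such forks with mirin, and you infer that they were saved. Yet it also affects a rival restart pathway, and perhaps causes more to form. Each reagent has two effects, and our subtraction recognises one.

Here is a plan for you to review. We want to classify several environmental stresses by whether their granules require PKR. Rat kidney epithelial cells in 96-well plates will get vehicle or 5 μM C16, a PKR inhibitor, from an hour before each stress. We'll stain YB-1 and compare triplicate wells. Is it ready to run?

Put C16 where the catalase was, and PKR where the peroxide was. If the drug hinders assembly in some further way, our list of PKR-dependent stresses will be too long. And in these cells it does. Even arsenite, which relies mainly on HRI, would make the list, because C16 nearly wipes out its granules without diminishing eIF2α phosphorylation. Meanwhile HuR and TIA-1 move out of the nucleus, just as they do with actinomycin D. They may soak up the mRNA that granules are built from, though that remains a proposal.

So we need more wells. Measure phospho-eIF2α for each stress. Stain HuR after C16 alone and with each stress, and see whether its nuclear-to-cytoplasmic ratio drops below vehicle. Then call a stress PKR-dependent only if genetic depletion of PKR also reduces its granules.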